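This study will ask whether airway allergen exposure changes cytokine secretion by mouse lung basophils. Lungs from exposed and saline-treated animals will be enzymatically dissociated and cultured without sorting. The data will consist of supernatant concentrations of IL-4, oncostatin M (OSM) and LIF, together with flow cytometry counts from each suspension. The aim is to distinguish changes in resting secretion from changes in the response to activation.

The primary analysis will use wells stimulated for 3 hours with 1 µg/mL anti-FcεRIα (MAR-1), each holding one million unprimed cells. Anti-CD200R3 (Ba13) will serve only as a comparator, because at that dose it can leave responsive lung basophils looking inactive even though they express Cd200r3. Separate 24-hour wells will assess persistence only, since background is then greater and LIF is no longer raised.

Support for these choices is narrow, and other laboratories' findings are mixed. A pilot on naive lung will therefore check both antibodies at both times against unstimulated and isotype wells. IL-4 above isotype will define activation. A flat Ba13 result beside a positive MAR-1 result will be treated as a probable stimulus failure.

For each independent preparation, the endpoint will be the mean MAR-1 concentration minus its own mean isotype concentration. Basal release and basophil counts will be reported separately, because allergen can increase both resting and stimulated OSM without adding basophils.

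Attribution to basophils will require depletion or purification, given possible neutrophil OSM and MAR-1 binding to Fcγ receptors.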